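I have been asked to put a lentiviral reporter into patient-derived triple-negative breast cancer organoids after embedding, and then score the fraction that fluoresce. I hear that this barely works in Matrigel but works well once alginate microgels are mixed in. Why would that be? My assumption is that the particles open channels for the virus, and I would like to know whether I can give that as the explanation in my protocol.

The effect itself is solid. Almost no organoids label through set Matrigel, whereas roughly 90% do through equal parts Matrigel and 0.5 wt% alginate microgels. I can also say that Matrigel obstructs delivery rather than expression. My channel idea, however, is only a candidate. Diffusion might be easier, the microgels might bind little vector, or halving the Matrigel might be all that matters. Choosing the gel does not require settling that. I will describe the mechanism as open, embed in the 1:1 blend, and leave the vector in the medium overnight.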